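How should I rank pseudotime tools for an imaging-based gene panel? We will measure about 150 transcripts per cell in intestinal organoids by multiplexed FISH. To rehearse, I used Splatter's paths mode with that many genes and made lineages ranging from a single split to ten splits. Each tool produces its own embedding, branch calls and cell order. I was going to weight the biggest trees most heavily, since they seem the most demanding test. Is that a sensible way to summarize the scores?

A simulated cell's label records which path generated it, but does not guarantee that the path lies apart from the others. Splatter changes expression between waypoints without checking where earlier branches went, whatever assay you mean to imitate. Bigger trees tend to contain more near-contacts between non-adjacent segments, and these derail some tools while barely affecting others. Your weighting could give the most influence to your least trustworthy datasets.

I would do this instead.

1. Measure the contacts. In a nearest-neighbour graph, let S = (edges between branches sharing no branchpoint)/(all edges). Get S for the normalized panel and for each embedding, and view the embeddings with the true branches coloured.

2. Locate the cause. A high S in every representation suggests faulty simulated geometry. A high S in only one suggests a faulty embedding. Try additional dimensions, particularly for bushy trees.

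3. Set the usable range, which is the crucial part. Graph S by number of splits, then each tool's accuracy by S among trees of equal size. Rank on sizes where S remains small, and list the remainder separately. There is no universal maximum number of splits.

4. Get a second opinion from another simulator, for example PROSSTT. Hold cells per branch steady, and check S there too.

5. Grade branch calls by normalized mutual information. Grade order on the longest true route by gamma, which is concordant pairs minus discordant pairs, divided by their sum.

Choose a tool that stays ahead on the cleanly separated trees from both simulators. One that leads only at high S is tolerant of overlap, which helps only if your organoids have similar geometry.

Support for this advice is narrow and comes from PROSSTT's own developers, and S is just a heuristic. If your branches prove well separated throughout, keep every size, because this artefact would not explain any decline.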